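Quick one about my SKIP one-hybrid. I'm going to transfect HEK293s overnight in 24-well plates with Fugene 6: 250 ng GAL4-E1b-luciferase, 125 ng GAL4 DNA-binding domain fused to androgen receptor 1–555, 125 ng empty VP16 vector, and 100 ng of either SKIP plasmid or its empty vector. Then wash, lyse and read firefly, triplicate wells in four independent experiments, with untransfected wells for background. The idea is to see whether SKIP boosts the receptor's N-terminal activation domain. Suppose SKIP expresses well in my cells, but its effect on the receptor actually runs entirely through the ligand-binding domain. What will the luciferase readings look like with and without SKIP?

Residues 1–555 contain the receptor's N-terminal domain, including AF-1, and stop well short of the ligand-binding domain, which begins around residue 670. Tethered to the promoter by GAL4, this fragment activates transcription strongly without hormone. The empty VP16 vector makes an activation domain with nothing to bring it to the promoter, so it contributes little, and it is in both conditions anyway.

If SKIP acts on the receptor entirely through the ligand-binding domain, your fusion gives it nothing to work through, however well it is expressed. Could the cells supply that domain themselves? The receptor's N and C termini do interact, so endogenous receptor could in principle bridge SKIP to your fusion. That would take appreciable amounts of androgen-bound receptor, though. HEK293 cells have very little, you aren't adding androgen, and the transfected fusion will be in large excess, so that route won't move the readings.

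Both conditions also receive the same 600 ng of DNA, with empty vector standing in for SKIP. Transfection differences will add some scatter to the raw firefly counts, but triplicates in four experiments should largely average that out.

You should therefore see luciferase well above the untransfected background in both conditions, at about the same level with and without SKIP. Expressed relative to empty vector within each experiment, the SKIP wells will sit at roughly onefold.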